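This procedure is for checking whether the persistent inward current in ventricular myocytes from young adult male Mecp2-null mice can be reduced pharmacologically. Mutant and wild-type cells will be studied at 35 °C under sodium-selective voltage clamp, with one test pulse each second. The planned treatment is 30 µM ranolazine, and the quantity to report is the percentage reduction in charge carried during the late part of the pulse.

1. Match the drug to the endpoint. In paced mouse myocytes, 30 µM ranolazine prolongs the action potential and so fails as a shortening agent. Here the amplifier sets the voltage and the solutions isolate sodium current, which ranolazine inhibits. No substitution is needed.

2. Acquire stable control sweeps. Late current is small, so a changing seal can obscure it.

3. Perfuse ranolazine without altering the pulse protocol. Sodium channel block varies with holding potential and stimulation frequency, and both must stay fixed for a paired comparison.

4. Once the response levels off, integrate the leak-corrected current over the same late window used for the control sweeps. Leaving out the early peak keeps transient current from dominating the charge.

5. Calculate percentage inhibition as 100 × (1 − charge in drug / control charge). Each cell then serves as its own reference.

6. Put vehicle-treated cells through the same schedule to measure spontaneous decline. Report the ranolazine inhibition beside the vehicle value for each genotype.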